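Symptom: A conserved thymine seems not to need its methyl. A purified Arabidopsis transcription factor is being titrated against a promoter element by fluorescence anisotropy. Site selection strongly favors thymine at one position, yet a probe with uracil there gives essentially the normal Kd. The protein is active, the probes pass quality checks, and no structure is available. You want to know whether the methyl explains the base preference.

Likely problem: The usual practice is to equate the uracil penalty with the methyl's value, but this assumes an otherwise unchanged complex. The protein may distort the substituted DNA and offset the loss. The evidence is limited to one site in a phage repressor, so check your factor directly.

Remedy: Prepare duplexes of about 60 base pairs containing T:A, U:A, C:G and 5-methyl-C:G. Measure each Kd in replicate. Obtain a second estimate of the methyl's value from RT ln[Kd(C)/Kd(5-methyl-C)], where RT is 0.59 kcal/mol at 25 °C. Footprint singly end-labeled thymine, uracil and methylcytosine duplexes with DNase I, with no protein and with saturating protein. Examine the protein-free lanes first to identify changes caused by the base alone.

Interpretation: If methylating cytosine restores binding and gives normal cleavage, methyl recognition is supported, although it may work through DNA shape. If uracil alters cleavage only after binding, do not use its Kd to value the native methyl. If both cytosine probes lose specific binding, the lack of rescue settles nothing.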